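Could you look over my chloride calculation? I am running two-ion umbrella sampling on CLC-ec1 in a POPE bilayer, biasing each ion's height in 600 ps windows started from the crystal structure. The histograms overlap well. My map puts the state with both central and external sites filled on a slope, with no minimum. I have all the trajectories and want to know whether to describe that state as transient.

Hold off, because that minimum may have been erased. F357 coordinates chloride through its backbone amide, which couples to its χ1 torsion although the ring points away. Rare flips leave short windows with unequilibrated rotamer mixtures, which positional overlap cannot reveal.

1. Plot torsions by window for every site-lining residue, flagging rare flips and changes with occupancy.
2. Most importantly, compute two separate maps, with F357 χ1 restrained near −160° in every window of one and near −70° in the other. Use just enough stiffness to prevent flips, and run WHAM separately.
3. Compute χ1 free-energy profiles with the sites held empty, singly occupied and doubly occupied. Try windows every 10° at 20 kcal/mol/rad². Start from both rotamers, and extend the runs if they disagree.
4. Check that any occupancy stabilized by a rotamer also favors that rotamer.

Expect differences of several kcal/mol. Report each map as conditional on its rotamer, since their zeros are unrelated. The −70° rotamer rests on limited simulation evidence, so confirm its relevance with your force field.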